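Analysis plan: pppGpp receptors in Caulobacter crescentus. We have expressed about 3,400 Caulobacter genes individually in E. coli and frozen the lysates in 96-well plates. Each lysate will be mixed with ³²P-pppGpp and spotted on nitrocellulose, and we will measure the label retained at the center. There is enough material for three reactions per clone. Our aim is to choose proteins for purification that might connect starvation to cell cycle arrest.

We will screen the entire library twice, once without competitor and once with 100 µM unlabeled GTP, leaving only the third aliquot for repeats.

Adding GTP only to first-round hits would leave overlooked receptors untested. Host GTP-binding proteins capture pppGpp, and overexpressed ones can widen a plate's spread enough to hold a selective binder below the cutoff. GTP should quiet those signals while sparing selective binding. The pass without it preserves real targets that bind both nucleotides.

Fraction bound will be (inner signal − inner area × outer-ring signal per area)/total signal. Within each plate and condition, excluding added controls, we will calculate Z = (fraction bound − mean)/standard deviation. Wells above 2.5 in either pass will advance to purified-protein binding curves with competitors. Hits that persist or emerge with GTP will be provisionally called selective after we inspect their raw fractions.

Evidence for the extra yield is thin, and the GTP dose is not optimized. We will therefore pilot empty vector, a GTPase and a known selective binder, titrating GTP unless the first two fall while the third stays distinct.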